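**Study guide: Hidden losses**

When a response reaches its maximum with capacity left over, it says little about how much capacity has been lost. Consider worms whose motor neurons release very little transmitter. Their muscles can still show full-sized calcium peaks, probably through increased excitability. Only when stimulation continues does premature fatigue betray the defect.

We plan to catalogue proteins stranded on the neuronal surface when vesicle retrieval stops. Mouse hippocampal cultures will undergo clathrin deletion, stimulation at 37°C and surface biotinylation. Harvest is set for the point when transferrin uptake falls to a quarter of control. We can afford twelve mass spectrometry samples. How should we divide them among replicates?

The allocation assumes that a partial loss has stopped the process of interest, yet processes with a generous margin keep working.

| Worm experiment | Neuronal experiment |
|---|---|
| Reduced transmitter release | Reduced clathrin |
| Preserved calcium peak | Preserved retrieval |
| Longer stimulation reveals weakness | Deeper depletion may reveal dependence |

The match is one of pattern, and implies no compensation in the neurons. If retrieval continues, few vesicle proteins will be stranded, and extra replicates will only measure that small effect more precisely.

Retrieval can be nearly intact at a quarter of normal clathrin, where transferrin uptake is already poor, and collapse at around an eighth, even at 37°C. Uptake alone therefore cannot set the harvest. As other labs obtain varying results, first check daily from 70% to at least 90% depletion, plotting uptake and pHluorin retrieval against measured clathrin. If retrieval fails, harvest six independent control and depleted pairs at that protein level, confirming it in sister coverslips from every preparation.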